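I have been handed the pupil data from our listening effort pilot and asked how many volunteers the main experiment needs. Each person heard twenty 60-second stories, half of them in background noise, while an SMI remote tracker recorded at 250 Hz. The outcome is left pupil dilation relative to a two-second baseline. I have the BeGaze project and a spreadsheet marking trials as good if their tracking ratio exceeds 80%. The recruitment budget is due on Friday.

My sample size depends on trial yield and variance, so I first need to know which trials really contain pupil data. The spreadsheet cannot tell me. SMI's ratio does not penalize time labeled as blinking, and its blinks apparently have no maximum length. A trial rated near 100% could lack a third of its left pupil trace.

I will export raw timestamps, diameters and event labels, then count left-eye samples with a positive diameter and no blink label. Dividing by 250 gives measured seconds, and dividing those by 60 gives coverage. I will drop stories with a blink over 5,000 ms and check for low coverage from accumulated shorter gaps. Baselines need 200 valid samples and no blink over 500 ms, since a bad baseline spoils the whole trial. Then I will trim 100 ms on each side of blinks and recount.

These cutoffs are practical starting points, so I will check them against our distributions. Losses could be substantial. Only the surviving trials will supply the yield and variance for my power calculation.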